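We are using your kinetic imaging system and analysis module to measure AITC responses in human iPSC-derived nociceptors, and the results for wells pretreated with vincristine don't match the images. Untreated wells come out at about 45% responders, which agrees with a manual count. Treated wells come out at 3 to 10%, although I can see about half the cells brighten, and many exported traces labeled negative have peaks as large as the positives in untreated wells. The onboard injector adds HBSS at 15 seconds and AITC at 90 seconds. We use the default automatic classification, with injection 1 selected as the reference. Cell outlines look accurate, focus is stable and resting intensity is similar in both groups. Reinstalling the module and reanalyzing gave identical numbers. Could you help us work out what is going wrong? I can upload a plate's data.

The likeliest cause is that vincristine-treated cells respond to the HBSS injection, which is also a mechanical stimulus. With injection 1 as the reference, that would raise the threshold and make real AITC peaks score negative. Reinstalling would simply repeat the calculation.

1. Compare treated and untreated traces from 0 to 90 seconds, along with their thresholds if available. Peaks just after 15 seconds suggest injection sensitivity, while earlier peaks suggest spontaneous activity. Either can inflate the reference.
2. Check whether traces recover by 90 seconds. If not, an elevated baseline may be shrinking the calculated AITC response.
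3. Rescore the exported traces, measuring each peak from the baseline just before its injection. Use each well's HBSS mean + 3 SD as the cutoff, capped at one fixed ceiling above untreated HBSS noise and below clear AITC peaks. Check against a manual count, and confirm that modest changes to the ceiling leave your conclusion intact.
4. On the next plate, lower the injection speed, match solution temperatures and allow longer recovery. Include wells receiving vehicle at both injections for each group.

Separately report the percentage of cells whose HBSS response exceeds the ceiling, because increased mechanical sensitivity could be a real vincristine effect. Those cells may respond to any injection, so also compare AITC responses without them, and confirm specificity with a TRPA1 antagonist. Your existing plates are probably recoverable.

Yes, please upload a plate, including raw traces, the plate map, analysis settings and a few mislabeled cell IDs. If the HBSS period is flat, the next things to check are the AITC scoring window and any peak shape filters, which could reject slower responses.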